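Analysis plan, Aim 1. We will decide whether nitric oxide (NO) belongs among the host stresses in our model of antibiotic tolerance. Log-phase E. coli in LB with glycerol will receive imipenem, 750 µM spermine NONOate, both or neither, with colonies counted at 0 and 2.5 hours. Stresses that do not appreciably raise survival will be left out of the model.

Before excluding NO, we will run the same four arms on cells grown and treated in minimal glucose medium. In E. coli and Salmonella, this dose barely protects against imipenem in rich broth yet saves most cells in minimal medium, so LB alone could eliminate an important stress. That is established for one strain per species, and ours needs checking. We will compare surviving fractions with and without donor within each medium. If either shows clear protection, NO enters the model with that medium specified.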